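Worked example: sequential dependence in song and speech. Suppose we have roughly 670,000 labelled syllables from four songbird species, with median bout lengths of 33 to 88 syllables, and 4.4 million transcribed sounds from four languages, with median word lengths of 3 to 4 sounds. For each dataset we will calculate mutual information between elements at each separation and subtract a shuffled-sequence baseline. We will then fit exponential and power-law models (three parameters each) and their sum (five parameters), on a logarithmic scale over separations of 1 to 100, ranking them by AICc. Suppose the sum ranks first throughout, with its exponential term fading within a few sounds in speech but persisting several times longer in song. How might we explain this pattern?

Mutual information decay is best understood for long, statistically stable symbol sequences. Simple Markov processes give exponential decay, whereas hierarchical processes can give power laws. Separating the two requires abundant data and a window extending well beyond the local correlation length. Hundreds of thousands of syllables and millions of speech sounds should supply the data, but the window deserves a check.

A cutoff of 100 is arbitrary, and over too short a range an exponential and a power law can be hard to distinguish. To decide the ranking, however, the cutoff would have to fall near the end of the exponential regime or admit a long stretch of pure noise. Here the exponential fades within a few sounds in speech and perhaps a few tens of syllables in song, leaving much of the window to reveal a tail. Moving the cutoff moderately should shift the fitted parameters while leaving the sum ahead.

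Stability is the other assumption. Pooling individuals or sessions with different element frequencies can leave information at long separations that a global shuffle does not remove. Fixed differences between individuals, though, produce a nearly flat offset, which the constant in a three-parameter model can absorb. They would not readily produce the same two-part decay across eight different datasets.

The likeliest explanation is therefore that both signals combine two kinds of organization. Local, approximately Markovian rules produce the exponential term, while longer-range organization, consistent with hierarchy although not proof of it, produces the power law. In speech, local constraints on sound order act mainly within words, so they fade after about three or four sounds. In song, local transitions run through motifs and phrases within bouts of 33 to 88 syllables, so they persist longer. The shared form suggests similar sequencing principles operating on units of different lengths.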